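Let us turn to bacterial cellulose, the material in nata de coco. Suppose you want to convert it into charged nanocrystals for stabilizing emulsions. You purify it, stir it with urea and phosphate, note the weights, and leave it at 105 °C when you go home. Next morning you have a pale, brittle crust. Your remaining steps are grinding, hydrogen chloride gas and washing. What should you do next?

You should weigh it and put it back in the oven. Clean cellulose stands up to hydrogen chloride at room temperature, so it is natural to expect the same of this crust. But an unfinished cure turns black almost the moment the gas arrives, and it stays black.

Remember that 105 °C is below urea's melting point. The water has gone by morning, but probably more than half the urea remains. That urea, or something formed from it, appears to cause the damage. We do not know the mechanism.

Your eyes cannot follow its removal, so use a balance. Add up your dry ingredients and subtract the urea to get a rough target. Keep heating with ventilation and plot the weight. You should see a straight decline for about a day and a half, then a tail as unstable products break down. Stop when it nearly flattens just above your target, usually after two to three days.

Those times come from one cotton formulation, so trust your own curve. Then gas a few crumbs that have regained room moisture. If they blacken, keep curing the rest.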